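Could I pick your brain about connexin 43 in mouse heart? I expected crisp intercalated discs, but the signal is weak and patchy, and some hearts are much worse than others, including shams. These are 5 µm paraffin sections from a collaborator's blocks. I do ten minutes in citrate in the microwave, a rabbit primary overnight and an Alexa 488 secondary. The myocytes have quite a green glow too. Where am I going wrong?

My best bet is uneven fixation plus insufficient retrieval, with autofluorescence burying what remains. Since shams vary too, ask your collaborator about fixation times and delays before fixing, as ischemia moves connexin 43 away from the discs.

Take a good and a bad block and compare your citrate with Tris-EDTA, pH 9, for 20 minutes at 95 to 98°C, cooling for 20 minutes. Use freshly cut sections on charged slides. Switch to Alexa 647, where myocardium glows much less, and include a no-primary control. Check that your antibody recognizes total connexin 43.

Costain for N-cadherin. If both are patchy, suspect the blocks and try pressure cooking or request frozen tissue. Crisp N-cadherin with poor connexin 43 points to the antibody or real redistribution.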